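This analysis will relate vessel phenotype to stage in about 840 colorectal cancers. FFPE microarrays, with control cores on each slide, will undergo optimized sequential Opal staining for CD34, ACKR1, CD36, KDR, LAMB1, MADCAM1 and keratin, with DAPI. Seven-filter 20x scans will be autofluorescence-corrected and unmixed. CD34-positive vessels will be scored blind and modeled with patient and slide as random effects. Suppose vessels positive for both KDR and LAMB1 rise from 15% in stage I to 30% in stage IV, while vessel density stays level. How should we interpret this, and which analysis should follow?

Opal staining deposits each fluorophore covalently near its target, and the antibodies are stripped before the next round. Unmixing then separates the dyes from one another and from autofluorescence. Incomplete stripping, epitope masking or spectral spillover could shift the number of double-positive vessels, but these are what panel optimization addresses, and every stage receives the same staining sequence. To create a doubling, residual interference would have to act much more strongly in advanced tumors, and nothing here suggests that. Control cores and the slide effect account for variation between runs, while blind scoring keeps stage from influencing the calls.

We will therefore read the rise from 15% to 30% as a real association between stage and vessel phenotype. Because density is level, stage IV tumors have about twice as many KDR-positive, LAMB1-positive vessels per unit area, with correspondingly fewer of other types. KDR is VEGF receptor 2 and LAMB1 is a basement membrane laminin subunit, so this fits a shift toward angiogenic, matrix-remodeling vessels. It does not establish whether the shift drives progression or follows it.

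Next, we will fit a mixed-effects logistic model of double positivity across all four stages, retaining patient and slide effects and adjusting for age, sex, site, grade and mismatch repair status where available. We will report odds ratios and a trend test. If follow-up is available, Cox regression will then test whether each patient's double-positive fraction predicts cancer-specific survival beyond stage.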